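A growing population tends to fill with whichever members avoid a handicap. In T cells carrying an HIV reporter, integrated copies decline over days, probably because cells making viral products lose ground while silent ones persist. A late sample thus describes the winners of a competition as much as the original treatment.

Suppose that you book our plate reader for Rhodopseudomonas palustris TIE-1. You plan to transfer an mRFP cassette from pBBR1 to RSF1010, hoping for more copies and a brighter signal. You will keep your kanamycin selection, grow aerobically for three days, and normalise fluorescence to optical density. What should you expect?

This also puts days of competition between a handicap and its measurement. The plasmid stands in for the active virus, and bacteria that lose it could gain ground if they withstand the drug. The signal could therefore fall, making the new origin seem useless. Unlike the T cell assay, yours includes a selection that you can improve.

In the related strain CGA009, kanamycin matches gentamicin for pBBR1-mRFP, but RSF1010-mRFP drops below one copy per chromosome and is several times dimmer than under gentamicin. Feeble killing is a possible cause. We recommend gentamicin at 300 µg/mL for CGA009, and suspect, without knowing, that TIE-1 behaves similarly.

Before booking, compare how fast both drugs halt wild-type TIE-1, and whether survivors appear within ten days on plain plates. Then measure marker copies per chromosome by qPCR in your RSF1010 construct. Reject any selection that gives less than one.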